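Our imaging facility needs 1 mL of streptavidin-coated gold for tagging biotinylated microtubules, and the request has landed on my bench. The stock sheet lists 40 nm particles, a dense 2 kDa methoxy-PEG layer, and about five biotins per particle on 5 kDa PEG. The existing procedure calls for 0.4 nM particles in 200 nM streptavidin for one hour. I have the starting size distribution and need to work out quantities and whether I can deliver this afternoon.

The biotin sits on 5 kDa chains above a 2 kDa background, so it should stand clear of the coating. I look for this because sparse ligands become buried when tether and dense background have equal lengths. In that arrangement, streptavidin can bind so slowly that most particles stay empty despite ample excess. This stock already has a clearly shorter background, and I can follow the existing procedure.

Five biotins on each of 0.4 nM particles make 2 nM sites, so 200 nM protein is a hundredfold excess and will barely be depleted. With exposed biotin, an hour at that concentration should bring loading close to saturation.

1. I need 200 pmol of streptavidin for the 1 mL reaction. At roughly 53 kDa per tetramer, that is about 11 µg, which I will prepare in 0.5 mL of buffer.
2. I will dilute the gold to 0.8 nM in another 0.5 mL.
3. I will add the gold slowly to the stirred protein. Each arriving particle then meets plenty of free streptavidin, which limits bridging between particles.
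4. I will leave the mixture for an hour at room temperature.
5. I will pellet and resuspend the gold several times, because any free streptavidin would occupy sites on the microtubules.
6. I will measure the recovered concentration by absorbance and compare the size distribution with the starting one to check for aggregates.
7. I will do the routine binding check on a biotin-coated coverslip beside a blocked control, since sizing alone says little about whether the protein is active.

On the tube I will give the loading as nominally up to five streptavidins per particle, since that figure comes from the ligand count. Nothing here calls for recoating or a longer incubation, so I will tell the facility to expect it this afternoon.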